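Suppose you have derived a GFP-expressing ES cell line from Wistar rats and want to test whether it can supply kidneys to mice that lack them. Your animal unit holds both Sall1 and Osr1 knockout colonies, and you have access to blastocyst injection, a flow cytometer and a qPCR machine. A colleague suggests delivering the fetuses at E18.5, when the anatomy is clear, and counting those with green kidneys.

**Question 1. When should you collect, and from which host?**

Collect at E13.5, eleven days after transferring embryos into E2.5 recipients. This choice matters most. Rescue takes something like 30–40% rat cells in the tail, yet embryos that rich in rat cells are thought not to live past E14.5. An E18.5 collection could miss every success, regardless of how long the knockout alone survives, and E14.5 allows no slack.

Choose Osr1, which vacates the ureteric bud as well as the nephron progenitors and is known to permit rat rescue. Sall1 vacates only the progenitors, and whether that is enough remains unresolved.

**Question 2. How do you decide what a missing kidney means?**

Read it against that embryo's chimerism. Note viability, genotype and kidney number for all embryos, remembering that an occasional non-null chimera also lacks kidneys. Dissociate each tail and measure its GFP-positive percentage by flow cytometry. Tail follows kidney contribution, whereas lung does not. Confirm the relationship in non-null littermates, because rescue itself concentrates donor cells in the kidney.

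Plot kidney number against this percentage for each genotype. Among nulls, the lowest value with kidneys and the highest without them bound your threshold. Give rescue as nulls with kidneys divided by live null chimeras, separately for either side. Your own estimate matters because the quoted threshold has little evidence behind it and the survival limit is approximate. If no null reaches about 30–40%, a negative result is inconclusive.

**Question 3. How can you show that such young kidneys are donor-derived and can differentiate?**

Green fluorescence can hide host cells, so use species-specific RT-qPCR on some kidneys, with mouse Gapdh as the reference for mouse transcripts. Expect scant mouse Six2 and Ret compared with non-null chimeras, but continued mouse Foxd1 from the mixed stroma.

Maintain others on filters in DMEM with 10% serum for five to seven days, and stain for WT1, PAX2 and LTL. This tests differentiation, leaving renal function and postnatal survival unproven.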